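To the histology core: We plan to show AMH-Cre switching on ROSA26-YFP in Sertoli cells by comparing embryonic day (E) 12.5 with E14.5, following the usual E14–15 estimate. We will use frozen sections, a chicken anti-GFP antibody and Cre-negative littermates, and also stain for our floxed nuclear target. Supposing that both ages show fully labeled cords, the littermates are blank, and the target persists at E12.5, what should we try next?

Reply: Your negative time point is negative only by inference from a literature estimate. Estimates of that kind mark when a change was noticed, which can be well after it began, particularly if the evidence was the disappearance of a long-lived product. Two positive ages would mean that both collections came after the switch. Diluting the antibody or replacing the breeders could then throw away a correct result.

AMH-Cre can recombine the reporter in essentially all Sertoli cells by E12.5, and the target protein can take about another day to disappear. Persisting protein at that age therefore wouldn't show that the knockout had failed. Other groups' results are mixed, so verify both steps in your animals.

Send us E11.5 gonads, sexed by PCR, to look for an unlabeled stage, and E13.5 testes to look for protein loss. Confirm target excision by PCR on sorted fetal YFP-positive cells. E11.5 isn't a proven negative, and if it too is fully labeled, you can claim only recombination by E11.5.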